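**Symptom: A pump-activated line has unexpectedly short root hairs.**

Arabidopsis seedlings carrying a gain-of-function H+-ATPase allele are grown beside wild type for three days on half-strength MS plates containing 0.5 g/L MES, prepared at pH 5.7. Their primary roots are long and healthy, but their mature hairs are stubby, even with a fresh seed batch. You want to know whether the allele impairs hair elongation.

**Likely cause:** The roots have acidified the agar. Standard MES, about 2.5 mM, is too dilute to prevent this, and low pH shortens hairs even while primary roots grow well. Repeating the same plates repeats the problem, and omitting MES probably worsens it.

**Remedy:** Sow both genotypes on standard plates and on plates with 10 mM MES (1.95 g/L anhydrous or 2.13 g/L monohydrate, including any in the salt mix). Adjust both to pH 5.7 with KOH, preferably matching potassium. Score a few hundred hairs per group at an identical age, and test the genotype-by-buffer interaction using seedling or plate means.

**Interpretation:** If the mutant catches up with or passes wild type on 10 mM MES, the original deficit points to medium acidification. Growing wild type at pH 5.0 should mimic the shortening.

**If hairs stay short:** Check the pH beside the roots before blaming the pump directly, because 10 mM is not an established optimum. If it has fallen, increase MES, provided wild type continues to grow normally.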